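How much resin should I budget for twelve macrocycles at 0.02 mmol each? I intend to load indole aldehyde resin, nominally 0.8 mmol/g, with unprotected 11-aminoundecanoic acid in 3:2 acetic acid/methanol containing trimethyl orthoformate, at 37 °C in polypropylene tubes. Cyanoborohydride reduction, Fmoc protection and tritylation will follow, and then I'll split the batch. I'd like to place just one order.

Your budget depends on the loading you actually reach, and your first step asks a sacrificial reagent to pick out water from among other reactive molecules. Reagents of that sort are not always selective, and whatever they do to the intended partners can cost you product.

Yours is the orthoformate, which could conceivably tie up amine or mask the aldehyde as an acetal. The cause is unsettled and the evidence is slim, but expect about a third of the loading available with molecular sieves. The nominal capacity suggests 300 mg for your 0.24 mmol, which would leave you well short. Even after correcting for measured loading, you would buy about three times the resin you need.

Replace the orthoformate with 3 Å sieves, which perform better even in this much acid. Per 150 mg of resin, use 5 g of pellets, 5 mL of anhydrous methanol, and 20 equivalents of amino acid dissolved in 7.5 mL of acetic acid. Shake for 18 hours at 37 °C, decant the resin from the pellets, and reduce with 30 equivalents of NaBH3CN for 18 hours. Vent in a hood, since hydrogen evolves and HCN can form.

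The threefold ratio won't tell you the absolute loading, so make one portion before ordering. Wash out the sieve dust, install Fmoc, dry, and measure Fmoc release at 301 nm. Divide 0.24 mmol by that loading, and add a margin for assays and batch variation.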